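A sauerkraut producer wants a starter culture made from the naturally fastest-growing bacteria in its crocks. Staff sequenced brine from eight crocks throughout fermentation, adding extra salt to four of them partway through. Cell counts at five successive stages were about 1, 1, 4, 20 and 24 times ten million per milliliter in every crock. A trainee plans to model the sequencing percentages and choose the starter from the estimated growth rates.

**What should be calculated before any organism is chosen?**

Calculate the variance of the totals after dividing by their mean. Here the scaled values are 0.1, 0.1, 0.4, 2 and 2.4, giving roughly 1. A value near or above 1 warns against interpreting growth rates from a log-ratio Lotka-Volterra fit.

**Load multiplies only the interaction term, so is the trainee's ranking safe?**

No. With swings this large, growth estimates may bear no relation to those from absolute abundances. Interactions tend to agree fairly well, and perturbation effects, here the salt responses, agree best. The intercept may soak up the missing load, although that explanation is untested.

**How should the choice be checked?**

Regress log-ratio changes per unit time on preceding proportions and salt addition. Repeat with log-abundance changes and abundances, obtained as proportion times scaled total. Use ridge, tuned on held-out crocks. Subtract the reference taxon's parameters from the absolute fit and correlate each parameter class separately. The warning comes from limited mouse evidence, so also grow the finalists in brine.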